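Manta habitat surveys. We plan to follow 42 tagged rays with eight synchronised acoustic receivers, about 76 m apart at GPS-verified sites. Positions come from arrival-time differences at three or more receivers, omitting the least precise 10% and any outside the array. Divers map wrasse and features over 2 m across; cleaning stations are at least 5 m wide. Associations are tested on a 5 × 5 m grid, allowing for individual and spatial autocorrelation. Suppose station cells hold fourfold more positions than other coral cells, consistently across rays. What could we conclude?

Let's ask what else separates station cells from other coral cells. They might be easier places to obtain a position, because they lie centrally or because rays hover above them, clear of obstructions. That bias would affect every ray, so consistency would not cancel it. But to create a fourfold difference, ordinary coral would have to lose at least three quarters of its positions. We are comparing coral with coral inside a compact array with overlapping coverage, and the precision filter removes only a tenth overall. A modest bias is plausible, but one that large is unlikely.

Next we have position error, probably a few metres, against 5 m cells. Stations are at least a cell wide and the receiver sites are verified, so the scale is workable. Scatter mostly spills positions from busy cells into their neighbours, which would weaken a real contrast.

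We can conclude that these rays preferentially spend time at cleaning stations, roughly four times as much per unit area as over other coral within the array. Cleaning is the likeliest reason, although positions alone cannot separate attraction to wrasse from attraction to the structures they occupy, or more visits from longer stays.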